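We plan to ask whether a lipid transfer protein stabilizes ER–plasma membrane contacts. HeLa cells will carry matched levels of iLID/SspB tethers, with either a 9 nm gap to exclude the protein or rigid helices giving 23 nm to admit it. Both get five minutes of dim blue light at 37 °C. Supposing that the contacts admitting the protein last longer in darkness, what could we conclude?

The device that controls the protein's entry is also what holds the junction together. When two surfaces are joined by many links, their separation depends on how many are engaged as well as on how long each lasts. Longer links can probably engage over a broader area, so changing their length may change the junction's lifetime unaided.

Here, every contact that admits the protein also has the longer tether. Any persistence due to the tether would be credited to the protein, and a bystander could pass for a stabilizer.

In this system, lengthening a rigid spacer makes contacts form faster, grow larger, dissolve more slowly and level off further above baseline, although effective-concentration reasoning predicts that the short tether should hold longer. The supposed result is therefore expected even if this protein does nothing. To test its role, keep the 23 nm tether throughout and compare cells with and without the protein, matching tether expression and illumination. Fit the decline in contact area with a free plateau, and compare both the half-time and the residual fraction.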